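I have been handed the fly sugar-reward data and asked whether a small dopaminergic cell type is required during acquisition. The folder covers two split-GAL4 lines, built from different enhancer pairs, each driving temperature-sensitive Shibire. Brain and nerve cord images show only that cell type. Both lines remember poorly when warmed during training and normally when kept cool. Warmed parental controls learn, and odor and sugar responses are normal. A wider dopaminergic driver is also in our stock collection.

The standard approach is to block the cleanest available line and read off the behavior, and its weakness is that a contributing cell can look dispensable. Other cells may substitute for it, or a narrow driver may inhibit it too weakly. Had these flies remembered normally, I would have tried the wider driver, looked for a defect, and then protected this cell type to see whether memory recovered.

But both narrow lines already impair memory. Whatever backup exists is plainly not enough to conceal the effect. The lines also use different enhancers, which makes a shared, unseen target unlikely. Building flies to spare these cells within a wider pattern would take generations of crosses and add little to the question I was given.

I will therefore analyze the data in the ordinary way. For each line, I will test the genotype-by-temperature interaction and compare warmed flies with both parental controls, treating independently trained groups as replicates. If those comparisons hold, I will report that output from these cells is required during acquisition in this task.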